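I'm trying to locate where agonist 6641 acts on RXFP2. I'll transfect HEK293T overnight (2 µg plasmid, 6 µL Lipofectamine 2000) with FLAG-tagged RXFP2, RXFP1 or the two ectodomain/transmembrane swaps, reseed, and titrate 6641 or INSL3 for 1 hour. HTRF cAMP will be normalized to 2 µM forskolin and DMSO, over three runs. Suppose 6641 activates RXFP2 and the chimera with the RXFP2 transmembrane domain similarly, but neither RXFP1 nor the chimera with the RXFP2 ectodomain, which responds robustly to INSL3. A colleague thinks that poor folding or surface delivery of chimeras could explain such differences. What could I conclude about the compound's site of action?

If your assignment turned out to be wrong, the first place I'd look would be the negative chimera. Forskolin shows that the cells can make cAMP, but says nothing about whether a receptor folded and reached the surface. For your colleague's explanation to work, though, that chimera would have to be too scarce or damaged to signal, and its robust INSL3 response shows otherwise. Receptor reserve could conceal a moderate expression deficit that affects a weak agonist more than INSL3, but that would usually shift or lower the 6641 curve, and is unlikely to erase it across a full titration. More decisively, the reciprocal chimera responds like RXFP2. Poor delivery would not give an RXFP1 ectodomain construct that activity. Surface FLAG staining would help you compare potencies, but the assignment doesn't depend on it.

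The other step your controls cannot see is binding itself. In principle, 6641 could bind a feature shared by both ectodomains and need the RXFP2 transmembrane region only to transmit the signal. That would require the RXFP1 transmembrane region to ignore this input while responding well to INSL3 through the same RXFP2 ectodomain. It is possible, but considerably less likely than the compound engaging the region with which its activity travels.

You could conclude that the RXFP2 transmembrane region, including its connecting loops, determines responsiveness to 6641 and is very probably where it acts. The RXFP2 ectodomain is neither specifically required nor sufficient. This supports an allosteric agonist site distinct from the main INSL3 binding site in the ectodomain. The swaps don't identify contact residues or show that the receptor can respond with no ectodomain at all, so point substitutions at transmembrane positions that differ between the two receptors would be the natural next step.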